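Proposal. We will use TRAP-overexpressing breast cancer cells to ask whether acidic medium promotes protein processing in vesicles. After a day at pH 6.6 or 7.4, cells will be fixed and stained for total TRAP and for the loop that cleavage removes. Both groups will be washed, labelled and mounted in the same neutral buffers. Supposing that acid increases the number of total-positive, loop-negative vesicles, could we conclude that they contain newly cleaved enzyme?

Review. Many readers will fear that acidity dims the dyes, but these only ever meet neutral buffer.

My concern is that a chemical change is being deduced from lost binding. Binding requires access, which a molecule's surroundings can deny while leaving it intact. On polymer-coated nanoparticles, even a tightly binding protein largely misses groups whose tethers are no longer than the coat, probably because adjacent chains bury them.

In your cells, the loop might be enclosed by TRAP's own fold or by a partner. If acid merely sent more precursor to a compartment where that happens, you would report increased processing when only trafficking had changed. Finding cleaved TRAP in a whole-cell blot would not show that these vesicles contain it.

The proposed conclusion would therefore be premature. The same staining pattern occurs in cells without detectable cleaved TRAP, with masking the probable but unproven explanation. Please add parental or mock-transfected cells, checking by reducing blot that they contain only precursor at each pH. Stain and image all groups identically across at least three independent cultures. If the discrepancy accompanies cleavage exclusively, test the assignment with a cleaved-end antibody or a blot of isolated vesicles. If the controls share it, conclude only that acid increases vesicles whose TRAP lacks an accessible loop.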